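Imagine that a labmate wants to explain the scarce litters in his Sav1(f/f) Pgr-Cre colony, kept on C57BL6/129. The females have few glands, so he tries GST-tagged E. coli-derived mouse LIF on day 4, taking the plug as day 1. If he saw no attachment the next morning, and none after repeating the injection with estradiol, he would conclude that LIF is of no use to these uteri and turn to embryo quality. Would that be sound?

Blank uteri like these arise when LIF arrives before the tissue is receptive. In this line, the day 4 uterus responds weakly to progesterone, with low IHH and high Ltf. Those markers normalize about a day later, and LIF given then restores attachment. Adding estradiol on day 4 does not restore on-time implantation, nor does extra progesterone on days 1–4, so his repeat would not justify blaming the embryos.

He should move the injection to 09:00 on day 5, giving 50 µg intraperitoneally. On day 6, he should count sites using 100 µL of 1% Chicago Blue in saline intravenously. A vehicle group will show how many mutants implant on their own.

To understand the subfertility, he must also look beyond the count. Rescued sites have reduced Bmp2 and Wnt4, and vessels intrude into the primary decidual zone. He should assess these in day 7 mutants beside day 6 controls, which matches time since attachment, and examine late receptivity and poor decidualization before turning to embryo quality.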